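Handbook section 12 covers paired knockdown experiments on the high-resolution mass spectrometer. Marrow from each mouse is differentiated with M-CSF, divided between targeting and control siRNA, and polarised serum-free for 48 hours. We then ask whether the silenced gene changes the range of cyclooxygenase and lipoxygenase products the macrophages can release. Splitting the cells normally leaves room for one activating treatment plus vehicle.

1. Choose sterile-filtered Staphylococcus aureus-conditioned medium. Ionophore A23187 (2.5 µM, 15 minutes) can activate these cells weakly, hiding minor products whichever instrument you use.
2. Apply it at 1% v/v in PBS with 1 mM calcium chloride for 3 hours at 37 °C. This generally gives substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products.
3. Keep to one batch, because potency may vary.
4. Verify viability and a protein-normalised rise over wells given 1% uninoculated broth, because support for this default is thin and experience differs between laboratories.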